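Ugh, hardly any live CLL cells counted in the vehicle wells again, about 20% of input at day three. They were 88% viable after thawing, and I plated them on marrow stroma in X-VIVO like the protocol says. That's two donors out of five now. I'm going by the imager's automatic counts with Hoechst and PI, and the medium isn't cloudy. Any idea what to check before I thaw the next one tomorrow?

Look at the raw images with the segmentation outlines on before you thaw anything. CLL nuclei are small and dense, so a size filter can discard them, clusters get counted as one object, and cells above or beneath the stroma fall out of focus. Hand-count a few fields from a good and a bad donor. Plenty of unmarked, round, PI-negative cells means you need to fix the analysis or add a short z-stack. If you wash or aspirate before imaging, switch to adding dye directly, because CLL cells come off easily.

If you mostly see PI-positive or fragmented nuclei, the loss is real, and with three donors doing fine I'd suspect donor-dependent apoptosis after thawing. An 88% dye-exclusion result misses cells already committed to dying. If you still have the plate, harvest a vehicle well, including the attached cells, for flow with CD19, annexin V and counting beads to settle it.

Low density and tired feeders both make that death worse. Aim for 1 to 2 million CLL cells per mL, check that the stroma is still spread at day three in X-VIVO, and keep DMSO at or below 0.1%. See whether the two failures shared a feeder batch or freezing history.

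If the stroma has peeled into clumps only where CLL cells were added, consider delaying the thaw and adding the cells in X-VIVO conditioned on spare stroma for three days, spun clear, as one third of the final volume. Acute leukemia cells detach stroma less often this way than in fresh medium, but it may not hold for CLL, so compare both.

Tomorrow, thaw into warm medium with DNase, rest the cells for an hour or two and recount. Image spare wells once the cells settle, then at 24 and 72 hours, and use that first image as your baseline. A low starting count points to counting or plating, an overnight crash to thaw injury if the stroma is intact, and a gradual decline to inadequate support.

Include a few wells each with no DMSO, double the cell density, 10% serum, and IL-4 at 10 ng/mL. If none helps, shorten the assay to 24 or 48 hours, or add CD40L stimulation, bearing in mind that it induces venetoclax resistance. If the feeders look patchy in the morning, postpone the thaw.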